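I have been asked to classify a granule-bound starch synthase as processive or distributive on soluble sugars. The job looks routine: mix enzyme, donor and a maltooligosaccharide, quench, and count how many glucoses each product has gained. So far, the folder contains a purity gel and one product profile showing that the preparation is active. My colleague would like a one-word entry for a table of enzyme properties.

One word may not cover it, because the answer can change with degree of polymerization (DP). Barley's enzyme appears to release short chains, lets DP7 accumulate, and seems to hold on from about DP8. That picture comes from product patterns in one enzyme, so I must find my own boundary.

Why not just use DP7 and Poisson statistics? At low conversion x, distributive action alone re-extends about rx/2 of products, where r is their rate relative to the acceptor. A roughly threefold step, like barley's, would triple the apparent signal without any retention.

So I'll first measure rates length by length, using equimolar, subsaturating acceptors. Then I'll follow two reactions until just before the donor is spent, one starting at DP3 and another at DP8 or beyond, past any jump. My rates become k in dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), giving distributive concentration profiles to set against both at equivalent glucose incorporation.

If the long acceptor yields excess tailing, I'll check whether the fraction of products with several additions persists as conversion approaches zero. The table gets a separate row for each length.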